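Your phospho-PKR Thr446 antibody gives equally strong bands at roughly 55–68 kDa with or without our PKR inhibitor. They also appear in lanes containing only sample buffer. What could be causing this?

This is most likely keratin from skin or dust, which runs at 55–68 kDa and overlaps PKR. Bands in buffer-only lanes point to contaminated reagents or equipment.

1. Sample buffer or reducing agent is the likeliest source, so remake both and aliquot them.
2. Otherwise, suspect the plates, combs or running buffer. Wash everything wearing gloves, and use fresh buffer and a precast gel.

Run old and fresh sample buffer side by side in duplicate, probing one half with secondary alone. Bands only in the old buffer identify the source, while bands without primary mean you should change the secondary.

If they persist, try another phospho-Thr446 antibody, preferably monoclonal. Then retest your inhibitor with poly(I:C)-transfected cells as a positive control, since keratin may have masked its effect.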